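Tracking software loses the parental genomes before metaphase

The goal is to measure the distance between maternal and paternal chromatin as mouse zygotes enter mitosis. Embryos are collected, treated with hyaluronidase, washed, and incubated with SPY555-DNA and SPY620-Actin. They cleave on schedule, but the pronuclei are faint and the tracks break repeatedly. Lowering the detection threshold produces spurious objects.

Nothing in this preparation removes the zona pellucida. Although it is porous, taking it off before staining is reported to improve zygote labeling considerably. Gap filling only guesses at missing positions, and more dye or light risks upsetting mitosis.

Prepare a new batch. Hold small groups in acid Tyrode's only until the zona visibly dissolves, then rinse immediately and carefully in successive KSOM drops. Give them 1.5 hours in 500 µL KSOM containing SPY555-DNA (1:1,000) and SPY620-Actin (1:2,000), free of oil, in a humidified 37°C, 5% CO₂ incubator. Change to 1:1,500 of each for imaging, and overlay once they are in the chamber.

Reset the exposure on this batch before tracking again. The old values may saturate condensed chromatin and distort its measured center.

Support for this fix is qualitative and comes from one laboratory. Confirm it beside intact siblings at equal, unsaturated settings, and verify timing against unstained embryos, including stripped ones. If the zona must remain, inject mRNA for fluorescently tagged H2B or accept the weaker signal.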